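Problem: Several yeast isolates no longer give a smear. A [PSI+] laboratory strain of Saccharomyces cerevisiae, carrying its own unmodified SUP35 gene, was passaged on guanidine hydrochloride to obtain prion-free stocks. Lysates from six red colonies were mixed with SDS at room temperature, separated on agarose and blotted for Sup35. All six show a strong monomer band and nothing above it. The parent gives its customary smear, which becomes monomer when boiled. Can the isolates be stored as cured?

Yes, the ordinary reading applies. An unheated lane can mislead when the protein is an uncharacterized prion domain, because some such amyloids enter the gel only after boiling and some never dissolve completely. Those proteins need heated and unheated lanes scored together. Here the protein is native S. cerevisiae Sup35, and the parent shows that its polymers migrate without heat and dissolve with it. There is no need to boil every isolate.

Use the standard procedure for these and any further colonies.

1. Grow the isolates without guanidine, along with the parent and a known [psi-] strain.
2. Lyse the cells and clear gently, for example at 1,600 g for 10 minutes. A hard spin can remove polymers. Adjust the lysates to equal total protein.
3. Add Tris-acetate-EDTA sample buffer with glycerol, giving final concentrations of 1% SDS and 50 mM DTT. Leave the samples at room temperature for about 7 minutes. This is the treatment that matters here, since boiling would make cured and uncured cells look alike.
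4. Separate the samples on 1.8% agarose containing 0.1% SDS. Transfer the whole gel, including the wells, and probe for Sup35.
5. Confirm that the parent shows a high-molecular-weight smear and the [psi-] strain shows only monomer.
6. Call an isolate cured if it has clear monomer without a smear, and uncured if the smear remains. If a lane is empty, check protein level, clearing losses and transfer before making a call.

Your six isolates have plenty of monomer, and the parent demonstrates that the blot could detect polymers. Their red color agrees with the return of soluble, functional Sup35. Record them as [psi-] and freeze the stocks.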